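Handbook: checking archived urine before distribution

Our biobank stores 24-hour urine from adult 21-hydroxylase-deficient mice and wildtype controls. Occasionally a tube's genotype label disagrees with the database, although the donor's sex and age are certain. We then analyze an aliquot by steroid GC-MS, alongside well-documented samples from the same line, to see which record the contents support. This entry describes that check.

A quick verdict based on absent tetrahydrocorticosterone would label healthy males as mutants, since neither male genotype has detectable amounts. That compound offers supporting evidence for female donors only.

1. Base the check on tetrahydroprogesterone carrying three more hydroxyls, provisionally at 6, 11 and 16. Mutants of either sex excrete it in excess, but human-derived target lists omit it because they underestimate mouse hydroxylation.
2. Find it in full scans of documented mutants and same-sex wildtypes, since a library may not recognize it. For the methyloxime-trimethylsilyl derivative, try the calculated m/z values 683, 652 and 562.
3. Review the entire spectrum and retention index before settling on ions to integrate. Those masses also fit tetrahydrocortisol.
4. Judge the disputed tube against a local cutoff for its sex. Test that cutoff first on other genotyped donors and their plasma progesterone, because evidence for the marker comes from a single line at a single age.
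5. Record the conclusion as provisional. Diagnostic accuracy is unproven, and without an authentic standard both identity and concentration remain uncertain.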